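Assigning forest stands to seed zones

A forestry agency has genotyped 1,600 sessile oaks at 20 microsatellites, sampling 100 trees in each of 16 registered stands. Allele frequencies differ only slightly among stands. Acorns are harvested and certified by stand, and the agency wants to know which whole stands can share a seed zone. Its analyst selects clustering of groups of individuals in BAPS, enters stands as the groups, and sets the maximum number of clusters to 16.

Large, weakly structured samples need special care when BAPS clusters individuals. The maximum then forces a thousand or more genotypes into a few starting clusters, and small populations may remain concealed in run after run. The remedy is to compare against a site-level score and increase the maximum, often into the hundreds.

In this analysis, however, the units being moved are the 16 stands. A maximum of 16 already permits each to occupy its own cluster, which is the finest division the question allows. A larger value would add nothing, and the many trees simply sharpen the information on each stand's allele frequencies.

The analyst should proceed as intended. About ten replicate runs will show whether the solution is stable, and the partition with the greatest log marginal likelihood should be retained. Close alternatives can be weighed by exponentiating the difference between their scores, which gives posterior odds under a uniform prior. Stands that cluster together are candidates for a shared zone, subject to the usual checks on climate and soil.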